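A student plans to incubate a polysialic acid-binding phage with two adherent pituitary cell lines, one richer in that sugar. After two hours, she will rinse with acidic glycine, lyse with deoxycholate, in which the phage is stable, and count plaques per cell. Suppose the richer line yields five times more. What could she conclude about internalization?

**Model answer.** Killing by the detergent is the obvious concern, but the phage is stable in it.

More serious is that two physical states give one signal. When an assay cannot distinguish them, things merely close to a destination are scored as having arrived. In membrane simulations, for instance, depth alone cannot separate lipid-bound calcium from unbound ions alongside it.

Here, attached and internalized phage make identical plaques. The richer line may just retain more outside, so she could claim greater recovery but not greater entry.

On neuroblastoma cells, acid can leave such phage bound while causing damage, and proteases inactivate the phage incompletely. She should suspect similar trouble here and try displacement: three five-minute incubations in fresh medium with 1 mg/mL soluble polysialic acid at 37 °C, followed by five PBS washes. Both lines should fall to background when loaded at 4 °C, where entry stops. She should then compare them after subtracting, for each, the titer of cells processed identically without lysis.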